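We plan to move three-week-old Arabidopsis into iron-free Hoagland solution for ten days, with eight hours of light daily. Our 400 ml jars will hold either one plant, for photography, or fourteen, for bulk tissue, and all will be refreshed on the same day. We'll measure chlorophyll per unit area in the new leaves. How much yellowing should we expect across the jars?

Your head count changes while the provisions stay the same. Wherever that happens, competitors remove material that would have produced an effect elsewhere. On a test strip that uses one antibody for two jobs, extra labelled antibody can dim the line, probably by taking the target sites that the capturing antibody needs.

You might expect the crowded plants to run out of iron first and look worst. However, they also compete for manganese and zinc. Iron-starved roots take up more of these through their induced transporters, and the buildup probably causes part of the chlorosis. Each crowded plant has one fourteenth of the supply, so your bulk tissue won't represent the plants in your photographs.

Expect strong yellowing in the lone plants and greener leaves in the groups, although the size of the gap needs measuring. For strong, matching symptoms, use one plant per 400 ml throughout, keep manganese and zinc at full strength, and pool tissue from more jars. If that takes too much room, four plants in every jar still gives clear chlorosis.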